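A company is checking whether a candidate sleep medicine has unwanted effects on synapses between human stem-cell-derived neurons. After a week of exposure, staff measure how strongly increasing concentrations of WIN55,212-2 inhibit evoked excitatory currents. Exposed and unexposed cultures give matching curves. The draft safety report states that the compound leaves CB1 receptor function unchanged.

**1. Do matching curves justify that statement?**

No. High-efficacy agonists can keep their EC50 and maximum even when endocannabinoid signaling is almost lost, probably because they need few receptors.

**2. What should staff add?**

They should compare curves for endogenous 2-AG (about 0.1–10 µM) and the partial agonist THC (0.01–1 µM), stimulating at 0.1 Hz. Weaker inhibition after exposure indicates impaired CB1 signaling despite the WIN result.

**3. Must human neurons behave this way?**

No. Evidence is limited and mixed, so staff should check all three agonists side by side.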